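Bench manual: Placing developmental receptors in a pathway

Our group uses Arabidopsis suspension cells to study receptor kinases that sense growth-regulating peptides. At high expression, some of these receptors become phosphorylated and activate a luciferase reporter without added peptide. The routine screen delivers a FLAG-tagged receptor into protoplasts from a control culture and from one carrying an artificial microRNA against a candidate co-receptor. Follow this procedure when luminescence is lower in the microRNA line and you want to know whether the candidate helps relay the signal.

1. **Compare receptor amounts before interpreting luminescence.** Perform FLAG immunoprecipitations on equal total protein from each line, sampled when you read the reporter. A co-receptor may help its partner accumulate, so knockdown can dim the reporter by depleting the receptor. If the band weakens, record the hit as unresolved. If it is unchanged or stronger, depletion is not the explanation.

2. **Never predict that result from a kinase-dead receptor.** Such mutants often build up, but their partners are still present. SOBIR1 rises when inactivated and falls when BAK1 homologues are silenced. That is one overexpressed receptor in Nicotiana benthamiana, so each of our pairs needs its own measurement.

3. **Interfere with the co-receptor while leaving it in place.** In control protoplasts, express the receptor with neutral DNA, wild-type co-receptor or an untagged dominant-negative version that competes with the endogenous protein. For BAK1, start with kinase-dead D416N. C408Y retains most kinase activity and impairs immunity, so do not assume it will block a growth pathway.

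4. **Titrate the DNA until receptor bands are comparable.** Unequal levels would make this test as ambiguous as the screen.

5. **Correct phosphorylation for receptor quantity.** Image one gel of the immunoprecipitates after Pro-Q Diamond staining and again after Sypro Ruby. Calculate 100 × (sample Pro-Q/Sypro) ÷ (neutral control Pro-Q/Sypro). Include kinase-dead receptor, because some staining is background.

6. **Judge the variant against the wild-type co-receptor.** A fall in both luminescence and corrected phosphorylation supports a role in signalling. It does not reveal direct phosphate transfer or the sequence of events.

7. **Repeat with less receptor and added peptide.** This checks that the requirement also holds for a ligand-driven response.

8. **Investigate any receptor loss before calling it instability.** Assay receptor transcripts and an unrelated membrane protein, since unhealthy cells may express everything poorly. Also test whether the microRNA affects the candidate's close relatives.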